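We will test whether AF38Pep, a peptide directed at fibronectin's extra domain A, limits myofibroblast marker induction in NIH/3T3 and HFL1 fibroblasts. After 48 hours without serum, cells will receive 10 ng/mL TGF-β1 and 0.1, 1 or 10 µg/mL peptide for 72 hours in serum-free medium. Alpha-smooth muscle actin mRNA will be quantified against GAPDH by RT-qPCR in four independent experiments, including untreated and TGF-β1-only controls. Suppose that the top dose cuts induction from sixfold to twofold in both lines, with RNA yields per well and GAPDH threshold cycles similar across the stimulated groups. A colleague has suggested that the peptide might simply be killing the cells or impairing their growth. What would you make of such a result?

The telling detail is that RNA yield per well and GAPDH threshold cycles are similar across the stimulated groups. Alpha-smooth muscle actin is also being measured relative to GAPDH, so simply having fewer cells would lower both transcripts together and leave their ratio largely unchanged.

For toxicity to explain the result, the peptide would have to remove the most strongly responding cells or make the survivors too sick to respond. Substantial death over 72 hours should reduce the RNA recovered, since dead fibroblasts detach and their RNA degrades. A broad collapse in transcription should lower the yield or delay the GAPDH signal. Neither is seen. Stable GAPDH alone would be weak reassurance if equal amounts of RNA were loaded into each reaction, but the yield per well independently shows that comparable amounts of cellular material remain.

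Impaired growth is an even less likely explanation. After 48 hours of starvation and with no serum during treatment, these cells should be dividing little, leaving little growth to inhibit. Any sizeable difference in their final number would again appear in the yield.

Minor cell loss could go unnoticed, but it would not plausibly account for an effect this large. Falling from sixfold to twofold means a threefold reduction in normalised transcript, or about 1.6 cycles, and removes 80% of the increase above baseline. It also occurs in both a mouse and a human line.

I would therefore accept the straightforward reading, provided that the four independent experiments agree when analysed as ΔCt values with experiment as the replicate. At 10 µg/mL, AF38Pep substantially limits TGF-β1 induction of alpha-smooth muscle actin mRNA in both lines. Reporting the RNA yields and GAPDH values alongside the expression data should answer the colleague's question.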